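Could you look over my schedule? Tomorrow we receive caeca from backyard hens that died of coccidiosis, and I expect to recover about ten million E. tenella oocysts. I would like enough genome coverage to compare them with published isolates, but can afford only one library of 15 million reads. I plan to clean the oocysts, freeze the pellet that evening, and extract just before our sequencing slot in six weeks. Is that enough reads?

It may be, provided the oocysts spend that interval at room temperature. Freezing tomorrow would probably preserve the hen and bacterial DNA that cleaning leaves behind, and you could end up well below 1×.

After cleaning, suspend them in 2% potassium dichromate and agitate at about 21°C. Look for roughly 90% sporulation on day three, then carry on to day 35. The weeks after sporulation bring most of the improvement, apparently because foreign DNA breaks down. Nuclear genomes multiply during sporulation too, so organelles will not crowd your library.

On day 35, rinse away the dichromate and consider bleaching as an extra. Disrupt with 0.5 mm glass beads, initially for three 30-second bursts, and extract. Ten million sporulated oocysts contain about 5 µg, so a far larger yield suggests contamination.

Budget on roughly 9× from your reads, and check the mapped fraction afterwards. Both that figure and the timing rest on little evidence. With only one library available, it is worth testing small weekly extracts by qPCR to see when parasite nuclear copies per nanogram stop rising.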